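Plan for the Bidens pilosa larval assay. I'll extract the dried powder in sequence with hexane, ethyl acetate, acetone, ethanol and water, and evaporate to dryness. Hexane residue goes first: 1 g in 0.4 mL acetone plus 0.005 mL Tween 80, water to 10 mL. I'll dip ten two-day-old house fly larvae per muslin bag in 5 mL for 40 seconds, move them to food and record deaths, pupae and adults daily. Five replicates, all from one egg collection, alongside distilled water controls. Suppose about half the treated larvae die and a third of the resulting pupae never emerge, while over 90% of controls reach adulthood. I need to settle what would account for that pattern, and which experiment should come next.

The hexane extract is the likely cause, killing larvae and impairing later development so that only about a third reach adulthood. Next, run a dilution series, for example 100, 50, 25, 12.5 and 6.25 mg/mL, with fresh egg collections, to estimate concentrations giving 50% larval death and 50% inhibition of emergence.

The water controls lack the 4% acetone and 0.05% Tween 80, but these are mild exposures for house fly larvae. The dip lasts only 40 seconds, and the little acetone carried over will quickly evaporate or disperse into the food. That is very unlikely to kill half the larvae or block emergence days later. Keep the vehicle constant across the series, including the zero dose.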